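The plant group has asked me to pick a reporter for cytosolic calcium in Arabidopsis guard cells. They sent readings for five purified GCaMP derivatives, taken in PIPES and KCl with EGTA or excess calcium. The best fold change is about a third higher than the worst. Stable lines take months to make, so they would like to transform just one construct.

Guard cells contain free magnesium, and these buffers don't. At millimolar levels it can brighten calcium-free GCaMP severalfold, with saturated output unchanged. Even point mutants can differ sharply in this respect, so these five may be far apart inside a leaf.

Before eliminating any, I'll reread equal amounts at cytosolic pH, with and without 1 mM free Mg²⁺, and rank their saturated-to-calcium-free ratios with magnesium, checking 0.5–2 mM too. I can't assume the ranking transfers to plants, so I'll compare the leaders by transient expression in guard cells.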